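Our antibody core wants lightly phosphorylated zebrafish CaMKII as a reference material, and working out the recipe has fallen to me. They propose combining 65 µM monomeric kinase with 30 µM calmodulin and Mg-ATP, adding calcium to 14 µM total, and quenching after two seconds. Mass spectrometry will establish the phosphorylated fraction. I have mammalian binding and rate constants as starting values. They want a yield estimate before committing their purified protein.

It would be quick to calculate four-calcium calmodulin at equilibrium and treat it as the sole activator. But I might promise a hundred times the yield that kinetics would predict. In two seconds, this small calcium dose should mostly produce partly filled molecules, because one lobe loads slowly and the other keeps losing its ions. Ignoring their binding to kinase lowers the estimate only a few times, leaving the equilibrium error dominant.

For a recipe, four kinetic states will do: empty, N-lobe full, C-lobe full and both full. I will let each bind kinase, keep the binding cycles thermodynamically consistent, and subtract every bound ion from free calcium. Occupied subunits will pair and phosphorylate about once per second with both lobes full, or 10 to 20 times more slowly with one. I will integrate to two seconds, checking that fully loaded species total no more than 3.5 µM.

This simplification may overshoot by tens of percent. Those margins are unverified experimentally and my constants are borrowed, so I will request a small pilot batch.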